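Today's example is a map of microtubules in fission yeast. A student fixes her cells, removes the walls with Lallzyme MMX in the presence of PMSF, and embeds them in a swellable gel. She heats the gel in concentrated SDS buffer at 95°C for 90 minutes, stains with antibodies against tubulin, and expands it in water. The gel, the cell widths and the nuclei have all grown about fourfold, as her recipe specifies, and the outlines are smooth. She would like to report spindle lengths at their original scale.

Most people would divide each length by the measured expansion factor, and here that is correct.

You may remember that PMSF during wall digestion can cause trouble. That happens when someone preserves a fluorescent protein's own glow by using barely enough proteinase K, around 3 U/ml. Under those conditions, protease traces in Lallzyme are thought to help loosen the cell, and blocking them can leave it undersized or misshapen, although the evidence is only qualitative.

Now look at what loosens this student's cells. Hot SDS unfolds and separates the proteins, so her preparation does not depend on a marginal amount of proteolysis. Her signal comes from antibodies applied afterward, so there is no fluorescent protein to nurse through gelation either. And her cells and nuclei have kept pace with the gel, which is the check we would ask for anyway.

She can keep her protocol. She should trace each spindle in three dimensions, calculate the factor as expanded cell width over unexpanded width, and divide. With a factor of four, a 20 micrometer spindle was originally 5 micrometers long.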